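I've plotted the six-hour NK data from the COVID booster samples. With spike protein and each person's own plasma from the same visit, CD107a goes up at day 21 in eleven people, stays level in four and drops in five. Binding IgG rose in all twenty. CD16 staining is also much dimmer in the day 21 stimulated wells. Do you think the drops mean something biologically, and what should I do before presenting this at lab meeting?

The drops could be real, but I wouldn't interpret them yet. Dimmer CD16 is expected, because activated NK cells shed it through ADAM17, and it suggests stronger Fc receptor engagement at day 21. If your NK gate depends on CD16, you're losing the best responders, which could produce those drops by itself.

I'd work through these in order:

1. Regate on live CD3-negative, CD56-positive cells, excluding CD14 and CD19 if you have them, and plot CD16 against CD107a. Check that the CD56 gate isn't clipping dim cells.
2. See whether the five drops exceed assay noise. Subtract each visit's own background, ideally plasma without spike, and check replicates, NK counts, viability and whether paired visits ran together. High starters also tend to fall through regression to the mean.
3. Compare CD16 loss with CD107a for each person, relative to their unstimulated well. More CD16 loss with less CD107a suggests a gating or staining problem, or poorly functioning cells. Less of both suggests weaker stimulation.
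4. If the drops survive, cross baseline and day 21 cells with baseline and day 21 plasma for those five and a couple of risers. A drop that follows the plasma points to antibody, while one that follows the cells points to NK state or sample quality. If cells are scarce, test both plasmas on one reference donor. Post-vaccination plasma doesn't raise CD107a in every assay, so check the direction in yours, keeping different vaccine types separate.
5. Include three or four plasma dilutions, because excess antibody can reduce activation, particularly with soluble spike. A response that rises on dilution would reveal that.

If a plasma effect persists across dilutions, look at IgG subclasses and Fc fucosylation, since binding titre doesn't measure CD16 engagement. IgG4 is worth checking after repeated mRNA doses.

For lab meeting, the first three steps are enough and need no new samples. Show paired lines for all twenty, CD16 loss alongside, and raw plots from one riser and one dropper. Describe the five as unexplained so far, and propose the crossover.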